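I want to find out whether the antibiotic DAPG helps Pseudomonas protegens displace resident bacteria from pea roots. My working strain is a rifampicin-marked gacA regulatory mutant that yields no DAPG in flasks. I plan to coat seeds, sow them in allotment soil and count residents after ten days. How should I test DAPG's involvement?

Counts won't tell you whether a knockout really stopped the process, and a spare route can conceal its importance. Think of vinculin, a protein fastened shut at two points: loosen one, and the other still keeps it too closed to form droplets with its partner.

Your strain may likewise have two sources of the precursor phloroglucinol, its own PhlD and its neighbours. Its finishing enzymes work despite the gacA mutation, so an unchanged result after deleting phlD could make you dismiss DAPG wrongly.

Cut below both sources by deleting phlA in frame. Compare that mutant in soil with your working strain and a phlD deletion in the same background. Also plate each with and without 50 µg/mL phloroglucinol and assay DAPG. Only the phlA mutant should remain negative when fed.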